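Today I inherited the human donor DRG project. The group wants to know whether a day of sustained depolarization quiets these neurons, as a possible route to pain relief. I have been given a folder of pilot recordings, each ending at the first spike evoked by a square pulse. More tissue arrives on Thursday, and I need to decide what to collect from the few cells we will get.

Ordinarily I would compare step rheobase, but a sharp onset could squeeze one spike from a weakened cell and conceal the change. I need an input that gives sodium channels time to inactivate. Each neuron will therefore also get 1 s ramps, rising by 100 pA per sweep to at most 10 nA. If only steps make it fire, I will count it as a result, censored at 10 nA. I will also take steps out to fourfold rheobase and count spikes. Evidence that human cells fail ramps more often is thin, so I will check that against our controls.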